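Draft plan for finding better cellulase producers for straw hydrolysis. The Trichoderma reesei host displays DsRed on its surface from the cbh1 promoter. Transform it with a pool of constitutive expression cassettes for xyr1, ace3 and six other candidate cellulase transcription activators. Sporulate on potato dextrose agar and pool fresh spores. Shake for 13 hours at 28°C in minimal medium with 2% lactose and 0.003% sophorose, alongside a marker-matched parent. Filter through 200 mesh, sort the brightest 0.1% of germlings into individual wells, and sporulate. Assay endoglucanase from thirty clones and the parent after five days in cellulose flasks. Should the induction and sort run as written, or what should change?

The sort is useful only if brightness at 13 hours says something about later cellulase output. The cbh1 promoter is a sensible proxy, since it responds to the regulatory network these activators are meant to drive, and surface display keeps the signal attached to the cell that made it. Lactose with sophorose provides soluble induction without glucose repression or cellulose particles in the sorter. Fresh spores should have produced short germlings by then, whereas a much longer incubation would give tangled hyphae.

One could object that induction will brighten the parent and hide the effect of constitutive activators. But activator abundance can limit cellulase transcription even with inducer present, and the goal is higher production on an inducing substrate. Removing the inducer would select for inducer independence, which is a different trait. The marker-matched parent already shows how far the library extends beyond ordinary induced fluorescence.

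Larger germlings and small aggregates can also look bright, and the extreme tail will probably contain some. The mesh removes the large clumps, and routine scatter and singlet gating deals with much of the remainder. Those that survive cost a few flasks without creating a false conclusion, because fluorescence is not the final measurement. Sporulating before the sort also helps resolve mixed nuclei from the primary transformants, although some selected clones may be siblings.

Finally, a surface reporter could compete for secretion, and cbh1 activity need not track endoglucanase exactly. The parent carries the same reporter, however, and the major cellulases are largely co-regulated. Five days on cellulose tests directly whether the early signal translated into secreted enzyme, and thirty clones allows for some failures.

Run the induction and sort as written. I am fairly confident they will enrich for stronger cellulase producers, and the planned flask comparison with the parent will identify which clones have actually improved.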